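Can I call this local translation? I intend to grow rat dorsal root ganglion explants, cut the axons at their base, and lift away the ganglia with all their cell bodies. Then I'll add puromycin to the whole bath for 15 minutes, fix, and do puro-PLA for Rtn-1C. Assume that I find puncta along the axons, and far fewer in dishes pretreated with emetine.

Yes. Bath labelling is ambiguous when axons are still connected to cell bodies. In intact rat cortical neurons, for example, a 15-minute somatic pulse gives Rtn-1C puncta in axons across 750-µm grooves.

Your ganglia will be gone before any puromycin arrives, so no cell body can supply labelled protein. Whatever causes that crossover, it cannot affect your reading, and you need no compartmented chamber. Pulse the bath as planned, fix immediately, and count both groups with identical settings. Report the puncta above emetine background as local synthesis in severed axons.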